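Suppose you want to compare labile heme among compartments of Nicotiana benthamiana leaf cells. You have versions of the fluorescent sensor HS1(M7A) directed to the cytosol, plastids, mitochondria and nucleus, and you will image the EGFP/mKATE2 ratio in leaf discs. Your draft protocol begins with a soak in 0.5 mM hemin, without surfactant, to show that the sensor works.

**1. Would an unchanged ratio after the soak mean that the sensor is faulty?**

No. Heme binding dims EGFP and leaves mKATE2 alone, so you might expect the ratio to drop. Yet a functional HS1(M7A) shows no detectable response to this soak, even when it sits in the cytosol. The untested explanations include poor uptake, hemin remaining ferric, and rapid binding or breakdown after entry. An unchanged ratio therefore cannot tell you that cells or organelles keep hemin out, either.

**2. How should you show that the sensor responds?**

Change how much heme the leaf makes. Incubate discs in darkness for 24 hours with the precursor 5-aminolevulinic acid (ALA) at 0.5, 1 or 2 mM in 20 mM Tris, pH 7.4. Labile heme rises and the ratio falls. Give other discs gabaculine, an inhibitor of ALA synthesis, at 125, 250 or 500 µM in PBS for 24 hours. Labile heme falls and the ratio rises. Compare each treatment with its own buffer.

Both work in the cytosol, plastids and mitochondria, so validate there. Nuclei barely respond to gabaculine or to ALA up to 1 mM.

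**3. Can hemin ever serve as your positive control?**

It can, because laboratories get different results with it, but you must check your own tissue first. Cut age-matched discs expressing the cytosolic sensor and divide them among 0.5 mM hemin, hemin vehicle, 1 mM ALA and ALA vehicle. Leave them in the dark for 24 hours. Dip a fifth group briefly in hemin to account for light absorbed by pigment on the surface. Rinse everything, image away from cut edges, and calculate EGFP/mKATE2.

Keep hemin if it reproducibly gives a lower ratio than both its vehicle and the dip. Troubleshoot the assay if neither compound works. If ALA alone works, you have not learned why hemin failed, but you have a responsive sensor, so proceed with ALA and gabaculine.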